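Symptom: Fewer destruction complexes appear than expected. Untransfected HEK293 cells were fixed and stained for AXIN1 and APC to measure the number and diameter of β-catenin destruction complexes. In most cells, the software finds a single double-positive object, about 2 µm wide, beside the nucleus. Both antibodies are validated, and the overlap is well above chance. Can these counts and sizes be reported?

Check the object's identity first. HEK293 cells make adenoviral E1B-55k, which collects endogenous AXIN1, APC, DVL2 and tankyrase into typically one 1–4 µm perinuclear aggregate. Artificial puncta therefore arise without transfection and pass overlap tests. Co-stain E1B-55k, segment it in three dimensions, fill enclosed holes, and report objects overlapping that mask separately. Confirm your conclusions with two independent E1B-55k siRNAs against a control, and in a line lacking the protein. Labs differ in how clearly they see these bodies, and location alone proves nothing, so count them in your own stock.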